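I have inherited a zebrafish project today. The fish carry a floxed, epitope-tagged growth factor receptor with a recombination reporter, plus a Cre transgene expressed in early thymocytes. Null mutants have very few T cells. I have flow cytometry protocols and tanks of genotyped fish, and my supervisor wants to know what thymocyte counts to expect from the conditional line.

My first thought is to copy the null phenotype, but that assumes the receptor vanishes when Cre appears. Excision takes time, some cells escape, and existing receptor must decay. My thymocytes could pass the dependent step in the meantime. In mouse iNKT cells, PLZF-Cre deletion of Il2rb is late and partial, and populations stay normal despite a severe germline defect. I cannot assume those kinetics apply to fish.

Above all, I need protein measurements along the maturation sequence. At each stage I can resolve, I will count reporter-positive cells, stain the tag, and calculate (deleted − background) / (stage-matched control − background). Untagged fish will supply background intensity, and tagged Cre-negative siblings will be controls.

I will also follow the deleted share within each fish. If it shrinks with maturation, escapees may be taking over. If it grows, deletion is probably continuing and tolerated.

With null mutants run alongside, I will predict comparable depletion only if most cells lose the receptor before needing it. Normal counts with lingering protein could mean either residual signalling or an expired requirement.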